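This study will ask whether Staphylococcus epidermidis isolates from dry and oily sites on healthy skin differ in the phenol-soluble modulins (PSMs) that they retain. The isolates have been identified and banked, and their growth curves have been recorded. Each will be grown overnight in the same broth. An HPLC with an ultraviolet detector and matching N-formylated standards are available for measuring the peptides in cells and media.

The usual first choice would be to lyse each pellet in detergent and treat the cleared extract as the total. We will use intact cells instead. With S. aureus, digestion before CHAPS extraction returns less PSM than washing alone, perhaps because liberated proteins or lipids remove peptide during centrifugation. If such losses varied among our isolates, they could masquerade as differences between skin sites.

The cause is unconfirmed and the evidence comes from another species, so we will first check recovery. One pellet will supply intact and lysed portions, each processed with and without a known spike added before centrifugation. Recovery will equal (spiked result − unspiked result) / amount added. Debris will be re-extracted with guanidine, and the intact-cell wash will set the detector range.

For the main analysis, cells from 5 ml of culture will be vortexed in 300 µl of 6 M guanidine hydrochloride for 10 minutes and removed at about 20,000g for 5 minutes. The liquid will be dried, extracted in 1 ml of 40% acetonitrile, and centrifuged. An 800 µl aliquot will be dried, reconstituted in 300 µl of water, and clarified for a 100 µl injection.

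Separation will use a polymeric reversed-phase column with 0.1% trifluoroacetic acid at 1 ml/min, monitored at 215 nm. Acetonitrile will stay at 50% for about 32 minutes and reach 90% over another 18, with adjustments if our standards overlap. Each calibrated mass will be divided by the injected culture equivalent of 1.33 ml. Cell integrity will be checked by SDS-PAGE of equal cell equivalents, on which washes should show fewer bands than a lysate.

Skin sites will be compared on extractable surface PSM, with media analyzed separately. We will derive neither totals nor intracellular amounts from lysates, and our conclusions will not extend to biofilm fibers.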